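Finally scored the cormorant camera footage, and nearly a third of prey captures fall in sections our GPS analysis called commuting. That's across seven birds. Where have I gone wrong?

You probably haven't gone wrong. GPS classifications detect slow, tortuous movement, and cormorants can catch fish during brief stops or while swimming along a fairly straight line. Do exclude a timing error, though, by matching takeoffs and landings between video and GPS at both ends of each recording.

Then look at the missed captures bird by bird.

- If they occur during steady swimming, your commuting class is too broad. Restrict it to flight, using the trough in the speed histogram, with about 4 m/s as a starting point.
- If they occur during stops shorter than two or three fix intervals, the GPS can't resolve them. Use dive records if you have them, or gaps in frequent fixes as a proxy. Avoid interpolating across those gaps, which makes dives look like straight travel.
- If they cluster at the edges of foraging bouts, shorten any smoothing window or minimum bout length.
- If they fall along loosely winding stretches, a model with one search state may be counting broad searching as commuting, more in some birds than others. Compare it with a hidden Markov model pooled across birds, with focused search, broad search and commuting. Keep the extra state if it recovers captures and confines commuting to fast, directed flight.

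Also calculate captures per filmed hour in each state, since a third of captures means something different if commuting fills most of the footage. Check that one bird catching many small fish isn't driving the result.

Test any revised classifier by training on six birds and predicting the seventh in turn. If it still misses captures, report that rate and add depth loggers next season.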